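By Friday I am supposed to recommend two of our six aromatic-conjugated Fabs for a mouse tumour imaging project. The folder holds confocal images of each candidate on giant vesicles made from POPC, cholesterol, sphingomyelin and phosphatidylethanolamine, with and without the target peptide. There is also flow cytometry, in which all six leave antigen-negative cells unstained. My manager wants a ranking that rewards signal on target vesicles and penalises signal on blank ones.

These vesicles contain two small-headgroup lipids and nothing resembling a glycocalyx. Cholesterol and phosphatidylethanolamine both promote epitope-independent binding of aromatic conjugates, even ones that ignore antigen-negative cells. Both halves of my score could therefore be inflated. I might promote a candidate for its greasiness or discard one for an off-target risk that cells wouldn't show.

I'll check the blanks first. If they glow, the ranking must wait for measurements on polymer-coated membranes. Holding the lipid proportions fixed, I'll titrate DSPE-PEG2000 from 0 to 5 mol% in blanks, using the stickiest candidate at its working concentration. The readout is equatorial intensity over background on 20 or more vesicles per level. I'll take the least PEG that lowers it to the unconjugated Fab's value, expecting roughly 3 mol%.

On that formulation I'll remeasure all six and the parent with target peptide, a binding-site alanine mutant and no peptide, and rank only binding that requires the intact target. Support for this coating is narrow, and it doesn't guarantee cellular affinities, so I'll confirm the finalists on antigen-positive and antigen-negative cells before we order mice.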